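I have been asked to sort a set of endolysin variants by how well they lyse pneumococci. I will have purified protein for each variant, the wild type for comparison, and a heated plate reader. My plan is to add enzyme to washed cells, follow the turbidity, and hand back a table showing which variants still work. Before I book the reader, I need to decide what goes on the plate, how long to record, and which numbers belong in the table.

The recording time matters most, and I cannot take it from the wild type. A slowed endolysin can leave a suspension almost unchanged and then clear it rapidly. On pneumococci without reductant, Pal mutants with non-catalytic cysteines changed to serine do little for an hour or more, although wild type at the same dose shows no detectable lag. By three hours, at least one kills about as well as wild type. An early slope would make that mutant look dead, while a final reading alone would conceal how late it started.

I will work in this order.

1. I will give every variant the same enzyme concentration and buffer, because both affect the lag. For Pal on strain R6, 5 μg/ml in phosphate buffer at pH 6.8 and 37°C works.
2. I will read enzyme-free cells throughout, since untreated suspensions lose turbidity too.
3. I will keep recording anything still flat at our usual stopping time. To test that stopping time, I will follow one apparently inactive variant for three hours at our usual dose and in our usual buffer. A late drop well below the control means that short runs miss activity.
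4. I will follow each drop to its end, correct for control decay, and look over the raw traces, because correction can distort final values.
5. I will fit completed curves to a Boltzmann sigmoid, y = bottom + (top − bottom)/(1 + exp((t − t50)/s)), where t50 is the midpoint time and s sets the width. The maximal rate is (top − bottom)/(4s), and the tangent at the midpoint gives a lag of t50 − 2s.
6. If killing is wanted, I will count viable cells against time-matched controls.

Three hours suits the slow Pal mutants, but it is not an established limit for other variants. My table will therefore have separate columns for lag and maximal rate, and any variant that stays flat will be entered as showing no lysis at the stated dose within the stated time.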